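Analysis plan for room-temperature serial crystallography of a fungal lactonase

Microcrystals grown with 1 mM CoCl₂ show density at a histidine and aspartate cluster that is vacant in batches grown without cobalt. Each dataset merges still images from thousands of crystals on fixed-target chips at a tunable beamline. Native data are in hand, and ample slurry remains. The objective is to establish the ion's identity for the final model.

Collect anomalous data across the zinc edge (9.60 and 9.70 keV) as well as cobalt's (7.66 and 7.76 keV), interleaving energies on one batch. Bracket any other metal found by fluorescence at 12 keV. Dependence on CoCl₂ and a cobalt jump both leave room for a majority of contaminating zinc, which generally binds such ligands more tightly. With common phases and resolution, calculate f″(S) × site peak / mean sulfur peak, using tabulated sulfur f″ at each energy. Jumps at two edges will be reported as a mixture. Assigning cobalt alone requires adequate data showing no competitor's jump.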